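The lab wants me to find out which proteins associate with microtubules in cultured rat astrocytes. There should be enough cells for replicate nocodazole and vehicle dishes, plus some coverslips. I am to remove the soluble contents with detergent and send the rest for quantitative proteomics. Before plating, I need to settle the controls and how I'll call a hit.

Most people would start by calling every depleted protein a hit, with dynein as the benchmark. But in U2OS cells, nocodazole leaves more dynein, dynactin, BICD2 and LIS1 in the residue, despite leaving less tubulin. That knowledge comes from one line, regimen and extraction protocol, so in astrocytes it is something I must check for.

Why does it happen? DYNC1LI1 does move to the nuclear envelope, where it survives extraction. Such movement is a likely explanation for the whole group's behaviour, but the split between envelope, kinetochores, cortex and stalled cargo remains open. Whichever site dominates, my precautions are the same: dynein cannot be a loading or positive control, and candidates need imaging.

First, I'll try doses around 6 µM for one hour against DMSO, accepting that some microtubules will persist.

Second, I'll use a serviceable starting extraction of five minutes at 4°C in 100 mM PIPES pH 6.9, 5 mM MgCl2, 1 mM EGTA and 30% glycerol, with NP-40, Triton X-100, Tween-20 and 2-mercaptoethanol at 0.1% each. Residues go into 8 M urea.

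Third, I'll blot equal cell equivalents of the replicates for tubulin, MAP4, DYNC1LI1 and a histone. If tubulin and MAP4 don't fall, I'll revisit the dose and extraction. If dynein falls with them, depletion catches it here, without guaranteeing that other proteins behave likewise. If it is level or higher, unchanged candidates will need microscopy too.

Fourth, I'll locate any gain by quantifying DYNC1LI1 on extracted coverslips from both treatments, including mitotic cells. Extra signal mostly at nuclear rims would favour envelope recruitment, while signal elsewhere would favour other sites.

Finally, I'll rank the proteomics by loss, retain the risers, and image candidates with and without drug, both intact and extracted. I'll accept depleted proteins seen on microtubules, and discard no suspected binder on abundance alone.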